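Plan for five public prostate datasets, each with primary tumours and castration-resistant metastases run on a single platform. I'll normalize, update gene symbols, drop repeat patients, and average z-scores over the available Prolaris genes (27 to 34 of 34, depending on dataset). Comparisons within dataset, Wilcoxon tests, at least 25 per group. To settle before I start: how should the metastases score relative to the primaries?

I'm essentially measuring proliferation, since the Prolaris signature follows cell-cycle genes that rise and fall together. What else could the steps do to that signal?

The platform and symbol matching remove up to seven of 34 genes. To distort the comparison, those seven would have to carry information very different from the remaining 27. With such strongly correlated genes, the shortened average should track the full one closely, and both groups within a dataset lose the same genes. Z-scoring makes the scale depend on each dataset's sample mix, but preserves each gene's direction of difference.

Before that, the tissues were handled differently. Metastases may have met autopsy delays or decalcifying agents, which damage RNA, and bone samples can bring proliferating marrow with them. These could shift individual scores or the size of the gap. I doubt they would override the large proliferative difference between mostly slow-growing primaries and tumours progressing despite castration, especially across five datasets.

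I expect the metastases to score higher than the primaries, probably in all five datasets, with some overlap. A shift of roughly one standard deviation would usually be detected by a Wilcoxon test with 25 per group. I would proceed as planned, using the available genes and keeping comparisons within datasets.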